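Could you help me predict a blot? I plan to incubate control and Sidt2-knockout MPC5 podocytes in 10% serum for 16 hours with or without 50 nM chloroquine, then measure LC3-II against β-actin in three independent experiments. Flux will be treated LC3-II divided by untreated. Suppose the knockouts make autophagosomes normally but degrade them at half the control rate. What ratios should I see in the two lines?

Start with what a complete block would give. If LC3-II is made at rate P and cleared with rate constant k, its untreated level is P/k, so your knockouts should start at about twice the control level. Stopping degradation for time t adds the same amount, Pt, to both lines. The ratios would then be 1 + kt in controls and 1 + kt/2 in knockouts, for example 5 and 3.

That depends on the chloroquine working, and 50 nM is roughly 200 to 1,000 times below the usual 10 to 50 μM. Chloroquine does concentrate in lysosomes, but at this dose their buffering and proton pumps should largely compensate, even over 16 hours. A partial block also hides the difference you want. If the drug removes a fraction f of clearance, both lines approach a ratio of 1/(1 − f), whatever their original degradation rate. A 10% block gives only about 1.1, and you would need a 50% block just to double the band.

I would therefore expect ratios close to 1 in both lines, with LC3-II/actin about twofold higher in the knockouts with or without drug. That would not show that their flux is equal or absent. Check whether 50 nM was meant to be 50 μM, then titrate to an LC3-II plateau in both lines, or use about 100 nM bafilomycin A1, for 2 to 4 hours to limit toxicity. With a full block, your hypothesis predicts a smaller ratio in the knockouts but a similar treated-minus-untreated difference, so report both.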